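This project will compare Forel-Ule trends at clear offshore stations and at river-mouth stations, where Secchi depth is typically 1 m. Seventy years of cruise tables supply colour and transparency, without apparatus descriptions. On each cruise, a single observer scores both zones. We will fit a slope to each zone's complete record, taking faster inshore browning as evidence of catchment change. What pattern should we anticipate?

Reviewers usually query differences between observers, but each observer here contributes to both zones. More important is that the zones occupy different parts of a scale whose historical coverage is unknown. A ceiling distorts only the group that would exceed it. Remove the ceiling, and that group alone appears to change, while the unaffected control lends false reassurance.

Offshore blue water would read correctly under such a limit, whereas brown river water would read low. If early equipment was limited, expect a flat offshore series and inshore browning even with an unchanged catchment. That is exactly the pattern you propose to accept as evidence, and its size can't be predicted beforehand.

The risk arises because Forel-Ule consists of two sets, Forel (1-11) and Ule (12-21), and older cruises may have sailed with only the first. Please add an annual count of classes 12 and above among turbid samples, provisionally those with Secchi depths of 2 m or less. Regard years with almost none, when full-scale years imply many, as probably capped, even though the tables mention no change of apparatus. Surplus elevens or blanks would strengthen that judgement. Remove those periods from both zones, fit the slopes over the years of consistent Ule use, and report how the exclusion alters the contrast.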